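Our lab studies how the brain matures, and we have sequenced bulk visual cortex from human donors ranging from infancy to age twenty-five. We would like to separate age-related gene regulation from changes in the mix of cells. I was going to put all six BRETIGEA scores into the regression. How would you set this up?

Every library blends transcripts from the cells in that tissue block, so markers covary when their cell type's abundance varies. If they mostly reflect other influences, you still get a score, but it changes with the markers used.

That is the problem with BRETIGEA's oligodendrocyte progenitor (OPC) panel in aged temporal and prefrontal cortex. Its genes correlate at around 0.1, compared with 0.4–0.8 for the remaining five types, which are therefore the default covariates. This may not carry over to young visual cortex, so give all six a fresh test.

Within each panel, correlate every pair of the top 100 genes across donors and record the median. Then generate 100 sets of estimates from random subsets, using 50 of the top 500 genes, or 25 of the top 250 for OPCs, and correlate those sets. Avoid simply comparing the top 50 with the top 100, because their overlap builds in agreement.

Keep OPCs if their median approaches 0.4 and their estimates reproduce. If it sits near 0.1 and they fluctuate, omit them. Both values are rough landmarks.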